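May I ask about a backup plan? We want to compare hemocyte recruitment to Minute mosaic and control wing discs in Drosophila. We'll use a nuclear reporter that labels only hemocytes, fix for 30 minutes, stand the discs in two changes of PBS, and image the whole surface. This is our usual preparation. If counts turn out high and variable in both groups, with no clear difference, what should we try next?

Many would suspect that other cell types were being counted, but your reporter's specificity excludes that.

I'd look at the step that decides which cells remain eligible for counting. Whenever staying in a sample depends on some property, the strictness of that step shapes the comparison. Countries can differ in recorded heart attack mortality partly because one includes deaths on arrival among its inpatients and another bills them elsewhere.

Your entry rule is the PBS soak, and it may admit nearly everything. Discs are bathed in hemolymph and collect loose hemocytes whether or not they recruit. Still buffer may leave these in place, inflating controls and making a recruiting mosaic look ordinary.

Try removing more, by degrees. Recruited hemocytes probably resist detachment better, so a greater fall in controls is the result to look for. Use 10-minute washes in PBS with 0.1% Tween-20 on a gentle rotator, and mount both groups after each of zero to five, alongside Myc mosaics as a known recruiter. You need this check because results from other labs are inconsistent. Three or four washes is the likely range, and if even the Myc discs go bare, ease off. Once controls are low and steady while Myc discs retain cells, lock the protocol and test fresh Minute samples.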